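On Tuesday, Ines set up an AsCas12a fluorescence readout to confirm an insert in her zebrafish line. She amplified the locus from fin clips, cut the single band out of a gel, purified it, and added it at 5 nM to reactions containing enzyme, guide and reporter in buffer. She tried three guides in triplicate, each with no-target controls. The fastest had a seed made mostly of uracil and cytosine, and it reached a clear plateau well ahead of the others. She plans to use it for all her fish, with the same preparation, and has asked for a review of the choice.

Her choice is sound, and she should keep the fastest guide.

A pyrimidine-rich seed deserves a second look when Cas12a must find its target among abundant unrelated double-stranded DNA. The enzyme then loses time at sites that carry both a PAM and a matching seed. Guides can be slowed by very different amounts even when those sites are equally frequent. Those with purine-rich, low-GC seeds, meaning the first eight spacer bases next to the PAM, tend to suffer least, and those with uracil-rich seeds suffer most. In such samples, the winner in clean buffer can be overtaken.

Ines, however, adds a gel-purified amplicon. Nearly all the double-stranded DNA in her tubes is the target, because the zebrafish genome was left behind during preparation. There is no large pool of unrelated sites to delay the enzyme. Her comparison in buffer already reproduces the conditions of the real assay, so reranking by seed composition or adding genomic DNA to the test would not improve her decision.

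She can finish in the usual way.

1. Confirm that the chosen spacer matches the insert beside a suitable PAM and has no close match in any product from the unmodified locus.
2. Subtract each guide's no-target control from its fluorescence curves.
3. Find the time to half of the plateau in each replicate, and confirm that the guide's lead is larger than the scatter among replicates.
4. Take a known carrier and a known wild-type fish through the whole preparation, and include a water control for the PCR.
5. Set a reading time and threshold that clearly separate the positive from the negatives, and include these controls in each batch.

With those routine checks in place, she can go ahead and genotype the rest of the line.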